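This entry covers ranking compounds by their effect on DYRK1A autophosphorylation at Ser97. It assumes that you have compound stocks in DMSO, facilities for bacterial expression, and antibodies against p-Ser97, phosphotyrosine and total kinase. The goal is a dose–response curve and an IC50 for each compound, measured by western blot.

The usual approach is to dephosphorylate mature kinase and add ATP, but Ser97 reacts during folding and the signal does not return. Wild type expressed in the cold also fails to respond.

1. Use GST–DYRK1A–Twin-Strep carrying Y319E or Y319D, to mimic the tyrosine phosphorylation that Ser97 seems to require. Preserve Tyr321, because acidic replacements there aggregate.
2. Induce E. coli carrying the cold-shock construct with 1 mM IPTG for 24 hours at 6 °C, to keep starting p-Ser97 low. These first two steps matter most.
3. Purify on Strep-Tactin and then glutathione beads, staying cold to hold back the reaction. Omit phosphatase.
4. Test mutant and wild type with and without ATP. Only the mutant should gain p-Ser97. Judge by the antibody, since even wild type shifts its band.
5. Incubate the beads at 37 °C, adding compound for 30 minutes, 0.1 mg/ml BSA for 30 minutes and 100 µM ATP for two hours. Higher ATP can weaken inhibition.
6. Blot and calculate (compound − no-ATP)/(vehicle − no-ATP) to remove the baseline, then fit a four-parameter logistic curve.
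7. Retest hits by adding them before cell-free translation of wild type, because the mutant is probably an incomplete model.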